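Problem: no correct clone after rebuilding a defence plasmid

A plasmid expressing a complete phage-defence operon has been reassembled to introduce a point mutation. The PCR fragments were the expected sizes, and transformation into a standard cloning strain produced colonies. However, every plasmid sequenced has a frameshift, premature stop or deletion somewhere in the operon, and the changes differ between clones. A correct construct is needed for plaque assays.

Switch hosts before screening more colonies. Transform the assembly reaction directly into a strain known to keep the wild-type operon intact and restrict phage, even if it is less competent. An active defence system may harm an ordinary cloning strain, leaving defective copies to form the colonies. Sequence several whole plasmids and store correct clones in the tolerant host. This explanation rests on limited evidence, so check it with a parallel wild-type assembly in the original strain. Varied damage in that control too suggests host intolerance.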